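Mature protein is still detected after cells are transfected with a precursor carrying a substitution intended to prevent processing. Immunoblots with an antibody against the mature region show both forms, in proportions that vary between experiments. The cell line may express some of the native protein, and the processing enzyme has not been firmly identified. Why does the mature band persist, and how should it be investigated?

The likeliest explanation is endogenous mature protein, which your antibody cannot distinguish from the transfected product. Variable transfection efficiency would then explain the shifting proportions.

Run empty vector, wild type and mutant side by side with equal loading. A similar mature band in the empty vector and mutant lanes points to native protein. The decisive test is to tag the mature region, at a position that survives processing, and blot for the tag. If no tagged mature form appears with the mutant but it does with wild type, the substitution works. A knockout or nonexpressing line is the alternative if tagging disrupts the protein.

If the mutant really is cut, the site is probably still partly usable, or cleavage has moved nearby. Resequence the plasmid, then replace several residues around the bond or make a short deletion. If the band persists, identify its new terminus by mass spectrometry or Edman sequencing and mutate that site. None of this requires knowing the enzyme.

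Cleavage can also occur after lysis. Check this in the first experiment by lysing a duplicate well directly in hot SDS buffer. If the band disappears, keep harvesting that way. Hold confluence and harvest time constant, and blot the medium too if the protein is secreted.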